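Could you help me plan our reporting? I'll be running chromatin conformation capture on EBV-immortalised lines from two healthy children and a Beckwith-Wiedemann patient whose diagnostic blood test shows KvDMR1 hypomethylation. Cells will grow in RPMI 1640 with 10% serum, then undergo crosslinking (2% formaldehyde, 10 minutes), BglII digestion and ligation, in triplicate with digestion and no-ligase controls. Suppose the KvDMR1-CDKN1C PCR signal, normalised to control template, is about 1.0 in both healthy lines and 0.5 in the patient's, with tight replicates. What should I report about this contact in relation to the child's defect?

The diagnosis was made in blood, whereas the contact is measured in cultured cells, so the first question is whether the lines retain their donors' methylation. EBV immortalisation does alter methylation, but germline imprints are comparatively stable. Erasing the difference would require the patient's cells to restore a lost maternal imprint, both controls to lose theirs, or normal cells to overgrow a mosaic patient culture. The last is the most credible, but it would tend to shrink a defect-related difference. Assaying KvDMR1 methylation in the harvested cells is useful confirmation, and retention is the likely finding.

A technical halving is also unlikely. BglII is insensitive to CpG methylation, the controls cover digestion and ligation-independent products, and the control template corrects for primer efficiency, assuming comparable library input.

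The real limit is that triplicates of one patient's line cannot separate the defect from other features of that donor or line.

The report should state that KvDMR1-CDKN1C contact frequency is about 50% lower in the lymphoblastoid line from a child with KvDMR1 hypomethylation than in two healthy lines. This is consistent with altered looping associated with the imprinting defect, but does not establish causation, the parental allele affected or the situation in other tissues.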